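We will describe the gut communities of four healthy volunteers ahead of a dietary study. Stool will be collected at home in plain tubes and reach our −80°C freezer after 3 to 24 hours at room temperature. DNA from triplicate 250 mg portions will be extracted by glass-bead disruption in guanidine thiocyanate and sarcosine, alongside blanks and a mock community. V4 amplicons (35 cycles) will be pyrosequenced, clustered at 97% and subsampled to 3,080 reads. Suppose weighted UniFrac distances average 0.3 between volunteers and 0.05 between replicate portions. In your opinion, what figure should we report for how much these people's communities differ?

The obvious figure to report is the mean weighted UniFrac distance of 0.3 between volunteers. It is six times the 0.05 between replicate portions, so the differences between people stand well clear of the variation from sampling a stool, extracting it, amplifying it and sequencing it.

What could undo this is the 3 to 24 hours spent at room temperature. Some organisms can grow or lyse in that time, and because replicate portions share their stool's history, the 0.05 does not measure that effect. To account for much of the 0.3, however, storage would have to move a substantial share of each community between distant lineages, and do so differently among the volunteers.

That is unlikely within a day. Stool already holds roughly 10^11 bacteria per gram, leaving little scope for the dominant populations to multiply, and anaerobes that die on exposure to air generally retain amplifiable DNA over this period. Facultative organisms such as Enterobacteriaceae can increase, but they usually start as a small minority in healthy adults. A rise from 0.1% to 1%, for example, would be striking for that family while barely moving a distance weighted by abundance. Several days in the warm would be a more serious matter. Here, any storage shift should be small beside the differences between people, and 3,080 reads are enough to capture the abundant lineages that drive this metric.

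The straightforward reading holds. Report a mean weighted UniFrac distance of 0.3 between the four volunteers, with the range across the six pairs, and give 0.05 alongside it as the technical variation, without subtracting it. State the storage times, V4 region, 97% clustering and read depth in the methods. These four people have clearly distinct gut communities at baseline.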